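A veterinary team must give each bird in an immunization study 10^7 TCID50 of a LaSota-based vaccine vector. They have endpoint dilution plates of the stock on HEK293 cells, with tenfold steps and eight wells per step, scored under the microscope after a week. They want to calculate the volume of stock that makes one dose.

Dose volume equals target dose divided by titer. Titer comes from counting wells, and a well counts only if it is both infected and visibly changed. Each missed well subtracts 1/8 log10, so missing m wells multiplies the dose by 10^(m/8). Four misses roughly triple it.

HEK293 invites misses because vaccine constructs may merely round isolated cells, even when a GFP version reads well. DF-1 may show nothing. Therefore, retitrate the actual vaccine on adherent Vero in serum-free VP-SFM, counting aggregates and monolayer disruption, and divide by that titer. Evidence is limited, so confirm the gap side by side.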